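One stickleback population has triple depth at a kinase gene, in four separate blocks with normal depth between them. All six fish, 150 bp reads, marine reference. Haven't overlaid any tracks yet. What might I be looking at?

Most likely it's a retrocopy, with the four blocks being exons. Reads from a reinserted, spliced copy map to the parent gene and leave the introns at normal depth. Older complete duplicates can look the same if their introns have diverged too far to align. Triple depth suggests about four extra copies per diploid genome.

Overlay the exon and repeat tracks, then view soft-clipped reads in IGV. Reads joining exon to exon support a retrocopy, while ends continuing into diverged introns suggest complete copies. Blocks matching repeats or poor mapping quality suggest reads from elsewhere, so recheck at MAPQ 30. Joins unrelated to exons suggest a rearranged partial duplication, which local assembly should help resolve.

If they are exons, PCR across neighbouring ones from fresh genomic DNA, alongside a marine fish. A short intronless band confirms a retrocopy and excludes cDNA contamination of the libraries, which can look the same. Without that band, check for diverged introns with long reads.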